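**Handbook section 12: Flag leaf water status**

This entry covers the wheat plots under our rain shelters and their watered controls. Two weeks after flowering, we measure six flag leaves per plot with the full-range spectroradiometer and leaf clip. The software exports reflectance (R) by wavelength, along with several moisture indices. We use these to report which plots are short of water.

1. **Scan and label both surfaces of each leaf.** They look alike, but mixing them can mimic or mask a shelter effect.
2. **Plot mean lower-minus-upper reflectance.** Expect positive values around 750–1170 nm and negative values around 1500–1740 nm. Together, these make (R860 − R1600)/(R860 + R1600) read wetter underneath.
3. **Inspect 1400 and 1900 nm.** These strong water bands usually make the upper surface seem wetter, a warning that the 1600 nm gap probably comes from anatomy or dry matter.
4. **Test every index for surface, treatment and their interaction, with plot and leaf as random effects.** This step matters most, because normalizing does not guarantee freedom from bias, and the offset may change with watering.
5. **Report equivalent water thickness from a PROSPECT model fit, or keep biased indices to one surface.** Fitted thickness seems to follow treatment whichever surface is scanned.
6. **Verify a subset using (fresh mass − dry mass)/area.** These expectations rest on limited durum evidence and need confirming in our material.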